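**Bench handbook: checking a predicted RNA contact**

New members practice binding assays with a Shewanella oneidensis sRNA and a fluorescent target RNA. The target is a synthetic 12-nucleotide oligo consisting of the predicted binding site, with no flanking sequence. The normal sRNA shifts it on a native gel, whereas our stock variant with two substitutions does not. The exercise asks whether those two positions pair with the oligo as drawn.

Repairing one site can fail when the same sRNA bases also bind a second site in the target. This oligo has room for only one, so the usual test applies.

1. Order one oligo with the two complementary substitutions, because that repairs the only duplex available.
2. Run both oligos alone and with each sRNA at equal concentrations, so that the shifts are comparable.
3. Accept the pairing if each oligo prefers its matching sRNA, since nonspecific binding would not reverse the preference.
4. Limit the conclusion to the oligo, because the full message was not tested.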